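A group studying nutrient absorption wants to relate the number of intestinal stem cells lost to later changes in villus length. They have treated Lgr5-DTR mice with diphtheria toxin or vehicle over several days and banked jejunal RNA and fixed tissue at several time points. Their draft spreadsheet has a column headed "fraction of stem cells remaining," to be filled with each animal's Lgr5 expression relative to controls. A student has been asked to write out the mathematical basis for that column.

A tissue's transcript total is the sum of what all its cells make, and each cell's contribution can change. Set control Lgr5 to one. Let s be the fraction of target cells surviving, a their fold change in expression, and b the new contribution from other cells. Relative expression is then approximately:

E = s × a + b.

The spreadsheet assumes a = 1 and b = 0. Lgr5 responds to Wnt signaling, however, so days of injury may change both. Even with s near zero, b can bring E back to one. This apparently happens in the stomach corpus, where three daily doses can leave Lgr5 undiminished although chief cells stained for intrinsic factor are almost gone. In situ hybridization also picks up the newly expressing cells.

One equation cannot fix three unknowns, so measure s directly. Count slender crypt base columnar cells in matched, well-oriented crypts about 24 hours after dosing, supported by an independent stain such as OLFM4. Then s = cells per crypt ÷ vehicle mean.

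The stomach evidence is thin and varies across labs, and jejunum may differ. Compare E with s across the banked times before substituting one for the other.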